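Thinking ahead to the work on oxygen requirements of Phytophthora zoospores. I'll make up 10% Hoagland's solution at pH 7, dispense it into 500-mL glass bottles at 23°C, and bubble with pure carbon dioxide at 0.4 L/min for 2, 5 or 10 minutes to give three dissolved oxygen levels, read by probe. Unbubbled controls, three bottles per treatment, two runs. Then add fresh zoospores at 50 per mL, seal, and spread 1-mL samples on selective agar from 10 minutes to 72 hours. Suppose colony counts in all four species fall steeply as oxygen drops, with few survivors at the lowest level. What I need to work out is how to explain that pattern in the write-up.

Bubbling removes oxygen, but it also loads the solution with the gas used. Dissolved nitrogen would be essentially inert, but this plan uses carbon dioxide, which is very soluble and forms an acid. Two to ten minutes delivers 0.8 to 4 L of it to about half a litre of liquid. Saturation at 23°C is roughly 35 mM, and even partial equilibration gives many millimolar.

Tenth-strength Hoagland's contains only about 0.1 mM phosphate and has almost no buffering capacity against that load. As a rough estimate, the pH will fall from 7 to between 4 and 5, even with the shortest treatment, and sealing will keep it there. Carbon dioxide also crosses membranes readily and acidifies the cytoplasm. Some Phytophthora species tolerate acidic water, but this combination is large enough to plausibly kill wall-less zoospores. Longer bubbling raises carbon dioxide as it lowers oxygen, so the unbubbled controls cannot separate the two, and agreement among four species does not help. Heavy losses at 10 minutes would fit acute chemical injury better than oxygen starvation, although they would not prove it.

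The pattern therefore cannot be written up as an oxygen requirement. It would show that colony recovery declined with carbon dioxide sparging, which simultaneously lowered oxygen, lowered pH and raised dissolved carbon dioxide. The latter two changes are likely to explain much of the loss. To test oxygen, sparge with nitrogen or nitrogen and air mixtures to the same probe readings, include an air-bubbled control, and measure pH and oxygen at the start and during sampling. Aerated bottles acidified to the matching pH would test external acidity, while a carbon dioxide mixture containing 21% oxygen would test the gas itself. Only a decline that persists under nitrogen at steady pH should be attributed to low oxygen.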